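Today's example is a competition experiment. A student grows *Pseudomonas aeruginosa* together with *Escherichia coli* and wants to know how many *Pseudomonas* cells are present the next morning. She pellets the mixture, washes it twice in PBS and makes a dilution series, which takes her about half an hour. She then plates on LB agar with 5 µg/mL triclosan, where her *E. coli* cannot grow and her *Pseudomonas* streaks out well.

Now, what did that healthy streak prove? It showed that cells which skipped the wash can grow on triclosan. After half an hour in PBS, the same strain may stay alive yet give far fewer colonies on those plates. Washed cultures can lose roughly a quarter to three quarters of their count, and she would blame the competitor.

Could she just double her answer? No, because the shortfall varies with strain and apparently with crowding. A confluent plate can be followed by an almost empty one at the next dilution.

She should wash and dilute entirely in LB broth, quickly and with cool tubes to limit growth. Or she can keep PBS and use Vogel–Bonner minimal agar without triclosan, after confirming that it suppresses her *E. coli*.

This rests on one laboratory's work, and the mechanism is unknown, so even saline needs testing. Take three independent pure cultures, process each in both LB and PBS with real timing, and divide selective counts by plain LB counts. Use a combination that gives about one.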